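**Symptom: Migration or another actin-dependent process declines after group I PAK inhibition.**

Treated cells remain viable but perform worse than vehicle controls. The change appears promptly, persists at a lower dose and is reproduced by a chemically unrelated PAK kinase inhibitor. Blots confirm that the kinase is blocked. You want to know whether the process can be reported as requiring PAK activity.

**Possible cause:** Inactive PAK may collect as a scaffold and overdrive PI3K. Different kinase inhibitors can share this gain of function, even at low doses, so your controls do not exclude it. Support comes mainly from fibroblasts and is inconsistent across labs.

**Check:** Under your assay conditions, compare drug and vehicle for phospho-AKT/total AKT, spreading and cortactin rings (100 or more cells per replicate). Phospho-AKT falls in some cancer lines, but local PIP3 patches remain possible, so proceed either way.

**Deciding test:** Repeat the assay after one hour in vehicle, PAK inhibitor, LY294002 (initially 10 µM) or both. Confirm that co-treatment removes any excess signalling and leaves PAK blocked. For chemotaxis, score displacement/path length over equal times, subtracting matched no-gradient values.

**Reading the outcome:**
- If LY294002 alone abolishes the process, as often happens with macropinocytosis, the test is uninformative.
- Otherwise, if the combination matches LY294002 alone, PAK catalysis is dispensable while PI3K is inhibited.
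- Partial recovery implicates PI3K in part of the loss.
- A deficit relative to LY294002 alone supports, but does not prove, a direct requirement.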